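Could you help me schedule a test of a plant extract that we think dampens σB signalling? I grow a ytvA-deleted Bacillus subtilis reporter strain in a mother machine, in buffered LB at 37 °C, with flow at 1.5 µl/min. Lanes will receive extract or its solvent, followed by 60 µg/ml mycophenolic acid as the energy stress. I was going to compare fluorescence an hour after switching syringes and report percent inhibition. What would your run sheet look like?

Move the readout several hours later. At this dose, mycophenolic acid (MPA) needs about 190 minutes at the cells to produce half its eventual signal, and the response then holds. The quick, transient behaviour you may have in mind belongs to agents such as 40 µM CCCP, which gets halfway in about 20 minutes. At one hour, even your uninhibited lane will have almost nothing to inhibit.

1. Send dye through the tubing and time its arrival. At your flow rate, the trip can take about 50 minutes, most of your planned hour.
2. Give stationary-phase cells 10–12 hours after loading to reach uniform exponential growth. Record baseline frames before MPA arrives.
3. Pilot MPA without extract, imaging at 10-minute intervals for 10 hours or more. Compute (mean signal − baseline)/(maximum − baseline), and note when it settles above 0.9. These timings come from one setup, so let your own curve decide.
4. Put the readout on that plateau. If you cannot pilot, allow six to eight hours from arrival and favour the later end, since this range is extrapolated. With a 50-minute lag, you could switch at 08:10 for arrival at 09:00 and score from 16:00 to 16:50.
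5. Average those six frames for each lineage and subtract its baseline. Percent inhibition is 100 × (1 − mean rise with extract/mean rise with solvent).
6. Confirm that both traces are flat in the window. If the extract lane is still climbing, keep imaging, because the extract may only delay induction.
7. Include DMSO without MPA, a ΔrsbP strain, and extract alone. Track elongation, and recalculate without dying cells or crowded channels to see whether they distort the answer.

Repeat the pilot if you change the MPA dose. If you confirm the result with CCCP, give it a separate schedule centred on its short peak.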